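Why would careful work keep producing the wrong cells?

When both copies of a Candida gene are deleted, independent clones can all turn out to lack one parent's sequence variants over a long chromosome stretch. Possibly the deletion kills every cell without that additional change.

Yeast that depend on an essential gene split between two plasmids grow poorly, and can recover the unsplit protein overnight in nonselective medium, probably as faster recombinants spread. Both cases suggest that cultivation favours escape from an imposed defect.

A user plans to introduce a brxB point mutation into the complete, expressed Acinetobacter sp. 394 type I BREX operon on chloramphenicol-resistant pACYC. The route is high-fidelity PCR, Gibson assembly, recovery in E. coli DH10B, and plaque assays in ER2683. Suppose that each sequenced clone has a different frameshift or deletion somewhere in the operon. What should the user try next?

Varied changes with one consequence, found after growth, suggest that cells benefit from losing the function. As with Candida, further clones would pass through the same filter, wasting weeks or making the mutation seem toxic. Unlike the yeast, these cells cannot be held in line by marker selection, since broken operons leave resistance intact.

We advise changing the host first. DH10B gives inactivated copies of this operon, probably because it tolerates the active system poorly. Transform fresh mutant and wild-type assemblies directly into ER2683, select on 25 µg/mL chloramphenicol, and sequence whole plasmids. The wild type should come back correct. Suspect the mutation only if damage persists in the mutant alone.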